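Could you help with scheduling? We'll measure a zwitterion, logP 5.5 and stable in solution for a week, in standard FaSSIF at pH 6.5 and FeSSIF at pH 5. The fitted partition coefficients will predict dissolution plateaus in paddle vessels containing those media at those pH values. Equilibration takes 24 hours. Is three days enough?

Degradation during shaking isn't a concern with a week's stability. The schedule depends more on whether your constants must travel between fluids of different composition, because they may then stop applying. In gut predictions, that can mean extra media and separate fits: oleic acid, missing from standard recipes, can halve a lipophilic zwitterion's fasted solubility and shift fed solubility either way with pH, leaving the food effect underestimated.

Your vessels, however, hold the very media that you're measuring, so there is no missing ingredient to cause an error. Three days should do. Prepare the two standard media and start triplicate flasks at the vessel temperature on day one. Separate the solid, record pH and assay on day two, then fit the pair on day three.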